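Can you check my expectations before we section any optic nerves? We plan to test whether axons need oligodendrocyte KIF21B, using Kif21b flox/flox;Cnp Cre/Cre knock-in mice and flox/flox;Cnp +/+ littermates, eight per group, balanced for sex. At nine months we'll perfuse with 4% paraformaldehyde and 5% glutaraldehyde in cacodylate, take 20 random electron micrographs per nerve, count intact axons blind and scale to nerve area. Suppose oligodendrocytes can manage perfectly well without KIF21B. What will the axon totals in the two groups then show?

The Cre/Cre mice will very probably have fewer intact axons than their littermates, even if oligodendrocytes have no need for KIF21B.

The question is whether the driver can damage axons by itself. In this knock-in, Cre replaces the Cnp coding sequence. With one copy, as the line is normally used, the remaining allele supplies enough CNP that I would expect little axon loss at nine months. Your mice have two copies, which makes them Cnp knockouts, while the controls have both Cnp alleles intact.

Oligodendrocytes need CNP to support axons over the long term, partly because it helps keep open the cytoplasmic channels running through myelin. Without it, myelin still forms, but axons swell and progressively degenerate. The small axons of the optic nerve are vulnerable, and damage begins well before nine months. You should therefore expect swollen and degenerating profiles and enlarged inner tongues along with the lower totals, although I can't predict the size of the deficit precisely.

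This pushes the result in exactly the direction you would read as a requirement for KIF21B, and it affects only the experimental group. Good fixation, random sampling and blind counting will measure the loss faithfully, but cannot tell you which gene caused it.

I would change the breeding before sectioning. Compare Kif21b flox/flox;Cnp Cre/+ mice with Kif21b +/+;Cnp Cre/+ littermates, so that both groups share the same Cre dose and one working Cnp allele, and confirm that Kif21b is deleted efficiently. Cre-negative flox/flox mice can serve as an additional baseline. If the present cohort is already aged, you would need age-matched Kif21b +/+;Cnp Cre/Cre controls, and even that comparison would only tell you whether losing KIF21B alters degeneration in a nerve already lacking CNP.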